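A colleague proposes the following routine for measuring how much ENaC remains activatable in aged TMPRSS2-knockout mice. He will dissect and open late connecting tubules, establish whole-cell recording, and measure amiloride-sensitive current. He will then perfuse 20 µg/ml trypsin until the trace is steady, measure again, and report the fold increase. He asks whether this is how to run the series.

Waiting for a steady trace and dividing by baseline is the usual approach, but here it misses the peak. Responding currents usually reach their maximum within 3–5 minutes and then gradually decline, so the wait underestimates activation. Late connecting tubule current also runs up without trypsin, and the fold increase attributes that to the enzyme. He cannot rely on these errors cancelling.

I recommend these changes:

1. Watch a few treated and mock cells from these mice for 10–15 minutes to check timing and drift.
2. Include 2 µg/ml soybean trypsin inhibitor in all trypsin-free baths against contamination.
3. Cycle 4 µM amiloride throughout, calculating the sensitive current, ΔI, each time.
4. Start trypsin at minute zero and take R = ΔI(+3)/ΔI(−1). Move the reading for all cells if the pilot peak is outside 3–5 minutes.
5. Subtract the mean R of identically timed mock exchanges, matched for segment and genotype. This treats drift as adding equally to both groups.
6. Plot both time courses, expecting clear activation to be much quicker than run-up.

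He should go ahead with the early, mock-corrected value as his endpoint.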